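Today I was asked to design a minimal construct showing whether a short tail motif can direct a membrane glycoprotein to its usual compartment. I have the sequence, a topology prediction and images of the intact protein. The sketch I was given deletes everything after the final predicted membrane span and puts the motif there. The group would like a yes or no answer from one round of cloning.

Could I believe a no from that design? Deleting everything may remove a lysine or arginine that holds the span's cytoplasmic end in place. The protein could then sit in the endoplasmic reticulum (ER) however good the motif is, and I would wrongly credit the rest of the tail.

So I will first mark the nearest native basic residue. If the cut removes it, my order becomes a two-by-two set, with that residue present or absent and the motif present or absent. Export only when both are present would point to a masked motif. I will include a neutral replacement to ask whether length alone helps, and keep a small tag at the far terminus so it cannot stabilize the cut.

Imaging can confuse ER with nearby plasma membrane, so I will check exit by endoglycosidase H resistance, with PNGase F marking full deglycosylation. Targeting still needs comparison with intact and untargeted proteins.

This precaution rests on a single receptor, but a few plasmids will test it in ours. If retention persists, I will pursue other folding or export defects.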